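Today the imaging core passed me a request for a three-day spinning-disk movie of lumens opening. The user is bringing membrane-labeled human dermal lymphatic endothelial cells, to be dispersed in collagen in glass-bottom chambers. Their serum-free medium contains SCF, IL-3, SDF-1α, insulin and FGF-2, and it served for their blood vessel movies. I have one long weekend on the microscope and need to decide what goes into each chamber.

Dermal lymphatic cells given only those five factors in a serum-free gel mostly build cords with few lumens, and the cords appear to come undone. I could spend the whole booking filming that.

The medium therefore matters more than my acquisition settings. As soon as the gel has had 30 minutes to set, the main chambers will get the user's medium plus 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. These drugs oppose regression and belong there from the outset. Neither VEGF-C nor phorbol ester is required. I will schedule a pause at hour 48 for a fresh, identical feed.

I expect vacuoles inside cells, then lumens and connected branches over hours 48–72. My stacks must be fine enough to show a cavity in side view.

Only one laboratory's pictures and movies back this up, so one chamber will get factors alone. Recording from seeding will let me tell structures that never formed from those that collapsed. I will stop at hour 72, since later stability is unknown.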